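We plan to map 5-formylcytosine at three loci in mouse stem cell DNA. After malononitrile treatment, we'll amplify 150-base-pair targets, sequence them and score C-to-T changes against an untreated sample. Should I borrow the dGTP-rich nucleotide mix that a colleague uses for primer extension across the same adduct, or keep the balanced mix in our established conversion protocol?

Both jobs involve a base that can accept two partners, so changing their proportions changes what gets made. That is worth exploiting when one partner slows the enzyme and the other serves your purpose just as well. Your colleague's mix has that rationale: Thermo Sequenase at pH 7.0 inserts A or G opposite the adduct and pauses after A, so 37.5 µM dATP with 150 µM dGTP gives cleaner extension.

You, however, are scoring C-to-T changes, and each of those begins with an A inserted opposite the adduct. A strand that receives G is amplified as though the site were ordinary C, so encouraging G would erase your signal. Keep the balanced mix, and run the conversion protocol as written, with its own polymerase and buffer.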